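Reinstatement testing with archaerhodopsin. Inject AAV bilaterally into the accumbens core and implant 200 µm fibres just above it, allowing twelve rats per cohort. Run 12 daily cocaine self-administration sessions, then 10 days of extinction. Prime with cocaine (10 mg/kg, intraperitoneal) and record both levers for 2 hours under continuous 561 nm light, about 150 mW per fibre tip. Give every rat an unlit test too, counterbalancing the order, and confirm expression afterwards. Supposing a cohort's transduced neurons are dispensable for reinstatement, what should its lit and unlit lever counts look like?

Lit and unlit counts probably won't match. Expect fewer active-lever presses under light, possibly with fewer inactive presses too, even though the transduced neurons are dispensable.

Equal counts would require the light itself to be harmless. Here, 150 mW through a 200 µm tip is roughly 4,800 mW/mm². As a rough guide, 10 mW of continuous green-yellow light warms nearby brain by a degree or two, so this power could add 10 °C or more. Held for two hours, that is enough to disrupt firing and probably lesion the accumbens core on both sides, including untransduced cells and inputs that support reinstatement.

Counterbalancing won't rescue the comparison. Rats tested lit first may carry damage into their unlit session and press little in both. Confirming expression doesn't separate heating from inhibition either.

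Reduce the power to roughly 5–10 mW, preferably delivered intermittently, and give a fluorophore-only cohort identical illumination. Check locomotion and examine the tissue beneath the tips. As written, reduced pressing could not show that the targeted neurons are needed.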